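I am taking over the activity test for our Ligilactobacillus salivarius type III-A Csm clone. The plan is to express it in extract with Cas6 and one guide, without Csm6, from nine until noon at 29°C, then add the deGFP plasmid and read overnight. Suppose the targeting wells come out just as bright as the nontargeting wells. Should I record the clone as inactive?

I shouldn't, because that morning of pre-expression can erase this complex's repression. The effect is unexplained and rests on one guide in one extract, so I need to check it here. I'll repeat with every plasmid present from the start and several guides, including early transcript sites whose flanks cannot pair with the crRNA tag. Then I'll run my best candidate and a nontargeting guide with and without the wait, in triplicate from one lot, comparing raw fluorescence and ratios. Even if both fail, I'll keep the clone until I've tried more guides and measured cleavage directly.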